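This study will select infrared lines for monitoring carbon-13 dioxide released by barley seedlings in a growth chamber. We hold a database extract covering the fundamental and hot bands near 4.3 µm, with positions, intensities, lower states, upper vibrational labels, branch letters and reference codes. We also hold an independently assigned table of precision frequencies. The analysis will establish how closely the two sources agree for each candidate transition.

Upper J in the extract comes solely from the branch letter, which can be wrong in an otherwise correct record. Joining immediately could therefore compare different transitions. Since the error rate for this isotopologue is unknown to us, we will measure it first. Records will be linked to their parent list using identical lower states, positions within 0.005 cm⁻¹ and consistently scaled intensities within twofold. Conflicting branches and parities will be resolved by finding the allowed, trusted upper level at E″ + ν. Only afterwards will we join to the precision table, without restricting frequency differences.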